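In stationary Haloferax volcanii cultures carrying a tryptophan-inducible fluorescent fusion of the polymerizing division protein FtsZ1, most cells show foci even without inducer. Foci are about equally common with uninduced plasmid pUE001 and with pTA962 kept in 0.25 mM tryptophan, so scoring the share of cells with foci makes these cultures look alike. However, the pUE001 cells hold several small spots, roughly ten times dimmer than the single large focus typical of pTA962. The dim spots vanish within 12 hours of tryptophan-free regrowth, whereas about half of pTA962 cells still have foci after 18 hours of regrowth with tryptophan.

Continuous induction may cause the bright foci by overproducing the fusion, but they could instead depend on the higher-output pTA962 system. That they are aggregates is an untested explanation. The following steps give a low baseline whichever cause is right.

1. In strain WR806, which cannot make tryptophan, use pUE001 without tryptophan instead of pTA962 with 0.25 mM, including in precultures. The trpA gene on pUE001 restores tryptophan synthesis. Supply 0.45 mM uracil and 0.16 mM thymidine.
2. Regrow stationary cells in fresh tryptophan-free medium for 12 to 18 hours before imaging. This clears the foci at the cost of signal, leaving only faint midcell FtsZ1 rings at 18 hours.
3. Use fixed imaging settings that capture dim spots without saturating bright ones, and supplemented plasmid-free cells for background. Report spot number, size and brightness alongside the share of cells with foci, counting normal rings separately.

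If you need induction or another fusion, check for persistent foci. Grow one pUE001 strain for three days with 0 or 0.25 mM tryptophan. Dilute into matching medium and image at 0, 12 and 18 hours. If foci remain only with induction, first try tryptophan-free precultures and weaker or shorter induction, then recheck. If neither culture retains foci, accept continuous 0.25 mM for that construct only if induced cells are clearly brighter, since failed expression also looks foci-free. If both retain foci, verify localization independently.

This contrast is established for FtsZ1:Dendra2Hfx in WR806 grown in HV-Cab medium at 42°C after three-day precultures. Other proteins can differ. In practical experience, tagged Cas1 rarely forms foci and free Dendra2Hfx forms none, so pTA962 with continuous 0.25 mM tryptophan is fine for filling cells with free Dendra2Hfx. For a foci-free FtsZ1 baseline, use uninduced pUE001 and regrow for 12 to 18 hours.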